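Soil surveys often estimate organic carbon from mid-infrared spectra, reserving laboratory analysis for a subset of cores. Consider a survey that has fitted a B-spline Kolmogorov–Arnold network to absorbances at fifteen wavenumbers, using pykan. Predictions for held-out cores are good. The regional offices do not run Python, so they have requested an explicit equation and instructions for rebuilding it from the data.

Train a network with Chebyshev, power or Gaussian radial edges, so that the fitted model is the equation. Select among these bases by cross-validation, and fix the seed before creating the weights. Map each absorbance to [−1, 1] using its training range, and clip and flag later values that fall outside. The expression may be longer, but accuracy is likely to be comparable.

Simply converting the existing splines is less dependable. Each curve must be replaced with an elementary function, and the outcome can swing from excellent to unusable between runs whose seeds and network scores match. Single-wavenumber inputs are also more prone to poor copies than latent scores are.

If a shorter, converted expression is wanted, examine about ten seeds and make about six identical runs of at least three, including the worst and the preferred one. Store each result. On validation cores, measure carbon accuracy and fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))², where e comes from the equation and n from its network. Evidence on how often conversion fails is limited, so use these repeats to estimate the local rate.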